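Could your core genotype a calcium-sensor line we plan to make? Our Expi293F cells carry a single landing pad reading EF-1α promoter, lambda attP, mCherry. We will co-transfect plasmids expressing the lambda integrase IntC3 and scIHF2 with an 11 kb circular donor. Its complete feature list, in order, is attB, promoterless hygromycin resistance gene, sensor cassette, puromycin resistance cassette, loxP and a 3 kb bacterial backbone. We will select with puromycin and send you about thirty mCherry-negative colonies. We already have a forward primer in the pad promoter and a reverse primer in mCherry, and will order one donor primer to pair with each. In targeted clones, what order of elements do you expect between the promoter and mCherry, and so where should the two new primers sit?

The donor is a circle with one attB, and the pad has one attP. A single crossover opens the circle within attB and inserts all 11 kb, leaving a hybrid att site at each end. Whatever follows attB lands beside the promoter, and whatever precedes it around the circle lands beside mCherry. Here those are the hygromycin gene and the bacterial backbone, respectively.

I pause at loxP, because it might suggest that the backbone gets removed. That would require a second loxP and Cre, and neither is listed. Nor is there a second donor att site through which the integrase could release the backbone. A forward primer in the puromycin cassette would therefore sit over 3 kb from mCherry, and a short PCR could make correct clones look negative.

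The colony phenotype tells me less than the junctions will. Puromycin resistance reports expression of a self-contained cassette anywhere in the genome, and lost fluorescence could reflect pad silencing as well as insertion. Such impostors should lack both junction products, though, as should leftover plasmid, because each reaction needs a pad primer. Reversed insertion is unlikely because the att sites are directional. The mCherry DNA remains in targeted clones, merely separated from its promoter, so the existing reverse primer is still usable.

I expect EF-1α promoter, hybrid att site, hygromycin resistance gene, sensor cassette, puromycin cassette, loxP, bacterial backbone, the other hybrid att site, then mCherry. We can genotype that with a reverse primer near the start of the hygromycin gene, paired with your promoter primer, and a forward primer in the last few hundred bases of backbone, pointing towards attB, paired with your mCherry primer. My one control would be parental DNA spiked with donor, which should give neither band. I would call clones with both correctly sized products targeted. Given that the feature list is complete, I am very sure of this order.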